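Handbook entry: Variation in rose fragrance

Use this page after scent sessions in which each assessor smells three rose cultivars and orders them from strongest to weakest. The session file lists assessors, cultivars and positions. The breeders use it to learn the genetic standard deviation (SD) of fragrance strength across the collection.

1. Budget about 30 assessments per cultivar, or possibly over 100 if genetic SD reaches twice residual SD, because wide gaps rarely produce informative reversals.
2. Estimate Thurstonian means and quasi-variances q, then plot them together. Consistent winners and losers get enormous q.
3. Run random-cultivar REML weighted by 1/q only if the tails stay moderate. Otherwise the extremes barely count, and SD tends to come out low.
4. If the tails explode, add assessors or report order alone. Deleting cultivars also shrinks the spread.
5. Simulate your session with larger SDs than estimated, since these replication targets are approximate.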